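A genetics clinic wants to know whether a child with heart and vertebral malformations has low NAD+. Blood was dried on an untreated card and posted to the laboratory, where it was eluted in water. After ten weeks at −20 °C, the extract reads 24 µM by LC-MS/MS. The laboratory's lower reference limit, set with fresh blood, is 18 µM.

1. What would a quick report of "normal" get wrong?

It would dismiss a deficiency that remains possible. Although NAD+ declines on cards, it can double or nearly triple in water extracts, even frozen ones. Enzymes that survive drying probably make it from related metabolites.

2. How could a deficient child read 24 µM?

The reading approximately equals true concentration × card retention × uncorrected extraction recovery × fold change in the extract. Suppose retention and recovery together are 0.64 and the rise is 2.5-fold. A true 15 µM then gives 15 × 0.64 × 2.5 = 24 µM. This tube's actual factors are unknown, so back-calculation cannot rescue it.

3. How should the clinic get a usable answer?

It should resample onto a guanidinium-coated card, kept cold and eluted promptly in water containing labelled internal standard. Unless analysis is immediate, the eluate needs bringing to 67% acetonitrile before storage. Because these precautions rest on limited evidence from healthy people, the laboratory should also measure paired blood extracted straight after collection.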